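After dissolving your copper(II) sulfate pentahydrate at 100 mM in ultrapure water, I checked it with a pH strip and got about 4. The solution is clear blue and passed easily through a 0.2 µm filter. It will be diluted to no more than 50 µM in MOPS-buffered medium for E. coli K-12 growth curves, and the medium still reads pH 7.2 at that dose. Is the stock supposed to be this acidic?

Yes, a pH of about 4 is normal for 100 mM copper(II) sulfate. Hydrated copper ions act as a weak acid, releasing protons from their bound water, and ultrapure water has no buffering to absorb them. A clear blue stock and medium that holds at pH 7.2 mean you can go ahead.

Don't neutralize the stock, because the acidity keeps the copper dissolved and adding base will precipitate it. It keeps for months tightly capped at room temperature.

A few things will help with the growth curves:

- Reaching 50 µM takes a 1:2,000 dilution, or 5 µL per 10 mL. For microplates, make a fresh 1 mM dilution in sterile water and use 10 µL per 200 µL final volume.
- Add the copper to cool, sterile medium on the day and mix promptly, so that it doesn't precipitate locally with phosphate.
- Keep the medium recipe and inoculum consistent. MOPS binds very little copper, but amino acid supplements bind it strongly and reduce its toxicity.
- Use the same fill volume and shaking throughout, since copper is more toxic to E. coli when oxygen is limited.

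An equal volume of water is all you need for the vehicle control.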